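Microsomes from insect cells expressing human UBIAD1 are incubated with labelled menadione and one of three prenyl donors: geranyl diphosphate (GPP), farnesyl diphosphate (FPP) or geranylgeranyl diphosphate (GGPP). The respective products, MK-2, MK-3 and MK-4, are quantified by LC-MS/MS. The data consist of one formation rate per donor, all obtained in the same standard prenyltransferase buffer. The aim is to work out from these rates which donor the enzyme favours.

Each rate reflects the donor and the added magnesium together, and the direction of the magnesium effect depends on the donor. In these microsomes, GGPP gives the most product with none added, whereas GPP and FPP are stimulated up to 30 mM. The mechanism is unproven, but the consequence follows from arithmetic.

Write the rate for donor d at added MgCl₂ concentration m as v(d, m) = v(d, 0) × f(d, m), where f is the fold change caused by the supplement. Provided the unsupplemented rates are measurable, the apparent preference for GGPP over FPP is:

R(m) = R(0) × f(GGPP, m) / f(FPP, m).

A shared buffer would cancel the magnesium effect only if both factors were equal. Here the upper factor is below one and the lower is above one, so both push the ratio toward the shorter donor. A single buffer cannot reveal either factor, which leads to these steps.

1. Establish the baseline with 5 µg microsomal protein, 100 nM deuterated menadione and 100 nM donor in 1 mL of 100 mM Tris-HCl, pH 8.5, with 1 mM DTT.
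2. For every donor, prepare matching reactions with 0.1, 1, 10 and 30 mM MgCl₂, plus mock-infected and DTT-free controls.
3. After three hours at 37 °C, stop with ethanol, add internal standard, extract with hexane and quantify.
4. Calculate the fractional MK-4 loss as 1 − v(GGPP, m) / v(GGPP, 0). Supplement a donor only where its rate increases.
5. Report preference in a common buffer and at each donor's optimum, stating m throughout.

Because microsomes carry residual magnesium, activity at m = 0 does not prove metal independence. That requires chelation and add-back. Labs also disagree on these trends, and purified enzyme at high GGPP can be stimulated by magnesium. Measure f and the pH optimum afresh for other preparations, homologues or much higher donor concentrations.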